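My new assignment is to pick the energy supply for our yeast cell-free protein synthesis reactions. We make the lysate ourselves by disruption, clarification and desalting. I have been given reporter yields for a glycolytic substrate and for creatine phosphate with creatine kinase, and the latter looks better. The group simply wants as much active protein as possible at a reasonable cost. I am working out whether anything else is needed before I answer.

What does each option ask of the lysate? The creatine system arrives complete, while a glycolytic substrate borrows the cells' own pathway. Our desalting probably discards small molecules that keep that pathway running. These numbers therefore only tell me which source wins after desalting, and nothing in our goal requires that step.

Could I just put NAD and phosphate back? That apparently falls short, and I don't know what else is lost. NAD can even be detrimental in unfiltered lysate.

So I need a new preparation that stops at clarification. With Pichia, this can move fructose-1,6-bisphosphate (FBP) from second place to roughly double the creatine phosphate yield. Support for that is narrow, so I must see whether it holds in our yeast.

I'll desalt half and set up all four pairings of lysate and source, beginning with 20 mM substrate, 35% lysate, a common reporter and template-free blanks. Next I'll adjust FBP jointly with magnesium, potassium, buffer and nucleotides, and tune the creatine system independently. If crude lysate with FBP draws level or wins over several batches, I'll recommend it.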